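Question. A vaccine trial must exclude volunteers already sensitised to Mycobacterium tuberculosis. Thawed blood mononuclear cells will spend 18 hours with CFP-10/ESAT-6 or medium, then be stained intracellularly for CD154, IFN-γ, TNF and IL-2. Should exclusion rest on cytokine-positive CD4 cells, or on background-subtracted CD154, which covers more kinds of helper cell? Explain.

Model answer. The second option classifies people by one broad marker minus a blank. Subtraction removes the average background but leaves its noise, plus anything non-specific that stimulation adds, so a remainder needn't mean recognition. Here, CD154 remainders could exclude eligible volunteers.

After overnight stimulation, CD154 alone can greatly overcount sensitisation. For unknown reasons, it can appear in people negative by interferon-gamma release assay (IGRA) and barely change when they convert.

Count CD4 cells making any of the three cytokines. Compare each volunteer's stimulated and unstimulated counts using the mixture model MIMOSA, requiring both a false discovery rate of at most 0.01 and at least three times background. This misses some weak responders, so screen by IGRA too. Because laboratories' findings on CD154 are mixed, first check which readout separates local IGRA-positive from IGRA-negative donors.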